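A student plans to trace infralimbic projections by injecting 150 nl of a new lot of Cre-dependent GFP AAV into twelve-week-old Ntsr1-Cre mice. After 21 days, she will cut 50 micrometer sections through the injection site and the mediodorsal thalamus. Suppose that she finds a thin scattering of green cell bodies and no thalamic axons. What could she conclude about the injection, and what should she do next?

Model answer: Her idea of a successful injection comes from the line's behavior in primary cortex, whereas she is working in an association area. When a marker is moved to new territory, it may label a different population, and someone who inspects only the expected destination will see that as failure. She might discard good virus and good brains while a dense projection sits in tissue she never examined.

She therefore cannot conclude that the injection failed. In medial prefrontal cortex, Ntsr1-Cre gives conflicting results between labs: either a few layer 5a neurons that strongly innervate the nucleus accumbens (GN220), or mainly layer 6 corticothalamic neurons with scattered layer 5 cells (a line listed as GN209). Founder line has not been tested as the cause.

She should identify her line and establish its pattern herself. That means immunostaining GFP, counting the cells, and imaging accumbens alongside thalamus. Calbindin, Ctip2 and FoxP2 counterstains will place the cells in layers. Cell bodies between the calbindin and Ctip2 bands, together with dense accumbens axons, would indicate a good injection that labeled layer 5a. She should also inject the same lot into motor cortex in separate mice, where ordinary layer 6 labeling would argue against a fault in the virus or the line.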